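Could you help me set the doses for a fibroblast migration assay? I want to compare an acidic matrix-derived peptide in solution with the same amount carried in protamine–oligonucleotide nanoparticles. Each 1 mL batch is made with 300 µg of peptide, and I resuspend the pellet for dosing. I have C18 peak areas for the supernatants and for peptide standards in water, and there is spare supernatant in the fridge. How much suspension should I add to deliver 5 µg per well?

Remeasure the free peptide before setting the dose. Acidic peptides can be partly held in the HPLC and released during the next run, especially without protamine. Your water standards may therefore give too shallow a curve for supernatants containing residual protamine. You would underestimate the peptide in the pellet, add too much suspension and make the particles look more potent than they are. Stronger elution may not solve this.

1. Make sure the supernatants are particle-free before adding anything. Start with two spins of two hours at about 21,000 g and 4 °C, changing tubes between them.
2. Make independent duplicates of at least four standard concentrations in water.
3. Combine 190 µL of every standard and supernatant with 10 µL of 1.5 mg/mL protamine. This shared addition of 75 µg/mL is the essential step.
4. Look for cloudiness. If it appears, try acidifying fresh aliquots before spiking, and revalidate.
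5. Use C18 with 0.075% TFA, about 3.5–66.5% acetonitrile over 15 minutes and detection at 215 nm. Protamine must separate from the peptide. Run standards first and last.
6. Inject the highest standard unspiked and spiked, with a protamine-only blank after each. The latter blank should contain negligible peptide. Confirm that area is stable up to your highest total protamine, and increase the spike if carry-over remains or area keeps climbing.
7. Check recovery of a known peptide addition to one supernatant. These checks matter because the evidence is qualitative and limited to one peptide on one system.
8. Read the free concentration C, in µg/mL, against the pre-spike standard concentrations. Bound peptide in your 1 mL batch is (300 − C) µg.

For a pellet fully recovered in V µL, add 5 × V / (300 − C) µL per well.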